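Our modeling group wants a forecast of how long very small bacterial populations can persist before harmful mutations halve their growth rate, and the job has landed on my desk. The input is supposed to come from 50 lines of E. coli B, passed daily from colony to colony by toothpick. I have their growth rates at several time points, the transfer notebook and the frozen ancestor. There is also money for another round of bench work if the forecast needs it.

Above all, I need a decline rate from lines propagated through whole, mixed colonies. A toothpick samples one neighborhood, and revisiting it daily is selection. Centers yield slower, tougher lines, which would make my predicted halving come too early. Edges yield faster lines, which would make it come too late.

I'll check the notebook for the region used, disclose it, and compare the old lines' stress survival with the ancestor's. Too little is known to borrow a correction factor, so I'll spend the money on fresh lines and compare the slopes.

For each passage, I'll take the isolated colony closest to a spot inked before plating, always at the same age. I'll lift it completely, rim too, vortex away all clumps in 1 mL of sterile phosphate-buffered saline, and immediately spread a pretested dilution. Periodic counts of viable cells per colony, N, will convert each passage to about log₂N generations.

Because faster mutants still gain inside colonies, I'll fit the data by simulating repeated growth to N with one random founder each time. The modelers will get a range of forecasts covering the compatible mutation rates and beneficial fractions, narrowed by sequencing.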